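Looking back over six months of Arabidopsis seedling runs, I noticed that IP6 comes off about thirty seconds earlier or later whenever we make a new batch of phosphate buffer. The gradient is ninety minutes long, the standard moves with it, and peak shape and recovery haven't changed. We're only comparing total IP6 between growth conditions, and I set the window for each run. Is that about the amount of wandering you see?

Yes, thirty seconds on a ninety-minute gradient is normal between buffer batches. Small differences in pH or phosphate concentration are enough to move something as highly charged as IP6.

The standard moves with it, shape and recovery are steady, and you set the window for each run, so your comparisons of total IP6 are sound. There's no reason to change the method or revisit the six months of data.

Keep running the standard with each new batch and using the same rule for where the peak starts and ends. When convenient, make enough buffer for a whole experiment so the traces overlay neatly in a figure.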